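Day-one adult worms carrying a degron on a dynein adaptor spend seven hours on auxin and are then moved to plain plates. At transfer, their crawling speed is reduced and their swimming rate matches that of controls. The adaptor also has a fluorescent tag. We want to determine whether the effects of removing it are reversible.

A downstream behaviour can fail many hours after its protein is lost, and that clock keeps running for as long as protein stays low.

Let protein become low at time a, let auxin end at P, and let protein remain low for a further R hours. Depletion then lasts P + R − a.

If a behaviour first declines at time T under continuous auxin, it tolerates T − a hours of depletion. It looks intact at transfer when P < T, but is at risk when P + R − a > T − a. Together these give the condition for possible failure during washout:

P < T < P + R.

Following crawling alone would miss swimming if its T lay there. So measure T for both behaviours in age-matched adults over about 1 to 24 hours, and obtain R from fluorescence after the seven-hour pulse. Test both against controls at transfer and 24 and 48 hours afterwards.

The inequality only flags risk. Partial protein return may suffice for one behaviour and not the other, so continued impairment need not mean irreversibility.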